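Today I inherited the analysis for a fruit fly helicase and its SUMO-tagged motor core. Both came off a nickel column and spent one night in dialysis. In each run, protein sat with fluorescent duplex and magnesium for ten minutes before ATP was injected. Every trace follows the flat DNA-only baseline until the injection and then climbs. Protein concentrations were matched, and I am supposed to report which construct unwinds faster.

Do I need anything beyond ordinary rate fitting? If the core had opened DNA before receiving ATP, I would suspect nucleotide retained through dialysis, compare the constructs' A260/A280 ratios, dialyze longer and retest. But both proteins sat idle with substrate and magnesium until the injection. No carried-over fuel is driving these reactions, so extra dialysis is unnecessary.

I will subtract the baseline, convert fluorescence to fraction unwound using a fully separated control, and fit the initial slopes after injection. Then I will compare the rates and their variation across replicates.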